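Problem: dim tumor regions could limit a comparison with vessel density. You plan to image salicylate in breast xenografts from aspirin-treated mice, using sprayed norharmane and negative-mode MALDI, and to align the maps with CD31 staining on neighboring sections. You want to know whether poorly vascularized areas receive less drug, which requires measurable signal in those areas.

Begin by supplementing the matrix with 5 mM peracetic acid. Use fresh 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid. In mouse liver, kidney and at least one kind of tumor, this gives spotted salicylate about 1.5 to 3 times its usual intensity and also improves signal after aspirin dosing.

Do not double the additive to brighten a weak image. At 10 mM, tumor signal falls to half of what plain matrix gives, or less. Since 1 mM makes little difference, a screen in powers of ten would suggest that the additive is useless or harmful.

To confirm the gain in your xenograft model, dry equal volumes of 1 mM salicylate on matching areas of consecutive undosed sections. Compare raw m/z 137.02 intensity across three supplemented and three plain sprays. If the two overlap, check the peracetic acid stock before trying 2, 3.5 and 7 mM, and return to plain matrix if all fail. If 5 mM stands clear of the scatter, use it for every tumor in the vessel analysis.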